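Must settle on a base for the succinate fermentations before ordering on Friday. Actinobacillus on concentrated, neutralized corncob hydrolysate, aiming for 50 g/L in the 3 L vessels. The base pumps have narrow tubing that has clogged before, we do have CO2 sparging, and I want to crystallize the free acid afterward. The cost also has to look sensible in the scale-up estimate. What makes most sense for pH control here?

Order magnesium carbonate and put it in the vessels at the start, so that no slurry passes through your pumps. It dissolves as acid forms and supplies CO2, and Actinobacillus tolerates magnesium much better than the roughly 1 M sodium or ammonium you would otherwise add. That matters especially because neutralized hydrolysate already carries salt.

1. Use 50 to 60 g/L of the ordinary basic carbonate, which should cover your target plus the acetic and formic acids. Allow about 120 g per run at a 2 L working volume, and sterilize it separately from the hydrolysate.
2. Stir enough to keep it suspended, around 200 to 300 rpm, and sparge CO2 at about 0.1 vvm. Expect pH to drift from around 7 into the mid 6s.
3. Put 5 M NaOH on the pumps as a backup, set to come on below pH 6.4. Dilute OD samples in 0.2 M HCl to dissolve the carbonate before reading.
4. For recovery, remove the solids, treat with charcoal and acidify to about pH 2 with sulfuric acid. Concentrate roughly threefold and cool slowly. Magnesium sulfate can crystallize too if you concentrate or chill too far, so trial a small portion, wash with cold water and recrystallize. HCl gives a more soluble salt but is harder on stainless steel.

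For the scale-up estimate, buying over a kilogram of carbonate per kilogram of product will look expensive. Cost it as magnesium hydroxide slurry plus CO2, since you need about a third less by weight and plant piping can handle it. Confirm that in one run with manual additions, and include the acid and either salt disposal or magnesium recovery.

If you must avoid solids, use NaOH or sodium carbonate solution, accepting possible flocculation and a lower titer. Ammonia is cheap and gives a saleable sulfate, but is only attractive if your strain proves tolerant. Lime simplifies recovery, but suits this organism poorly and would clog your lines.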